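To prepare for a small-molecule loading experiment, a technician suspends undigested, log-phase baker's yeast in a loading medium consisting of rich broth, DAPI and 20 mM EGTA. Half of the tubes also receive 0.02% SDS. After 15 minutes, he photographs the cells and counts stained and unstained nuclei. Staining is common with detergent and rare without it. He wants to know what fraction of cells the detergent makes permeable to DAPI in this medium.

The 20 mM EGTA in every tube settles how these counts should be read. A wounded cell scores positive only if its membrane stays open long enough to admit visible dye. Ignoring background, the positive fraction is therefore w × p, where w is the fraction wounded and p is the chance that enough dye enters before closure.

In ordinary medium, calcium-dependent repair appears to make p small, so a direct count misses most wounded cells. Here the calcium is already chelated and that repair is blocked. There is no reason to scale the counts upward, and dye entry is itself the outcome the technician wants.

He should calculate P = 100 × (DAPI-positive cells) / (all cells counted) for each tube. The detergent's effect, in percentage points, is P with SDS minus P without SDS, reported with its variation across replicates. The rarely stained control shows that the medium alone admits little dye. The result applies to this loading medium, as he intended, and the existing counts are sufficient.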